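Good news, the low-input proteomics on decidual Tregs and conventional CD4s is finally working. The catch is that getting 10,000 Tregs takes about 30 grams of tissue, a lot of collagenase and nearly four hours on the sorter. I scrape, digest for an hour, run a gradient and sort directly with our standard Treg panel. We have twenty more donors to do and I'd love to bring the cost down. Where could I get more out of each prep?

Your biggest saving is probably magnetic CD4 enrichment before sorting, which could bring four hours down to about one. Use positive selection with a compatible staining clone, since negative selection kits designed for blood leave stromal cells behind.

Some decidual Tregs express CD127, so if you gate CD127-low, try CD25-high CD26-low instead, taking conventional cells as CD25-low/intermediate. This may not help everywhere, so check both gates' purity and recovery with FOXP3 and Helios.

Try replacing the gradient with filtration, red cell lysis and the CD4 beads, as gradients can lose many lymphocytes. Keep it if debris clogs the columns. To save collagenase, wash away blood, mince finely and test half the enzyme with DNase I at about 50 µg/mL.

Also run 2,500 and 5,000 conventional CD4s through the proteomics. If coverage holds, you could at least halve the tissue.

Compare old and new methods on two split preps, checking Tregs per gram and protein profiles, then fix the protocol for the remaining donors.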